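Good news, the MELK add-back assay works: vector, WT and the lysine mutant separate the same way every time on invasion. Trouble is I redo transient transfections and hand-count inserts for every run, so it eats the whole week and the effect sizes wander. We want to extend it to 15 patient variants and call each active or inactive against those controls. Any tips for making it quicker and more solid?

Make stable pools and automate the counting. Transfection variability is probably behind much of the wander, and those two changes remove most of the labor.

Put the variants and your three controls into one lentiviral backbone with a selectable or fluorescent marker. Transduce your usual cells in parallel at about 30% positive, select or sort, and freeze plenty of early vials. Aim for near-endogenous expression, since excess protein can hide a partial defect. Dox induction is better if expression fades or affects growth, and a landing pad is worthwhile if many more variants are coming. Confirm that the controls still separate before making all 15, and blot every pool.

For counting, swab the inserts, fix, stain with DAPI, tile the whole membrane and run one fixed Fiji or CellProfiler pipeline. Check it against a few hand counts. Fluorescence-blocking inserts with calcein and a bottom-reading plate reader are quicker still, and the 96-well version fits the whole panel on one plate. Use one Matrigel lot, keep confluence, starvation and timing constant, and seed a parallel plate to catch differences in cell number or growth.

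Run triplicate inserts in three independent experiments, ideally covering two separate transductions. With 24-well plates, test five variants plus all three controls per plate, reshuffling the groups between runs. Scale each plate so that vector is 0% and WT is 100%, and treat the experiment as your replicate.

Set the calling rules beforehand from your control scatter. A reasonable start is active above 70% and inactive below 30%, with anything between them, or too noisy to place, left as intermediate or unresolved. Reject plates where WT and the lysine mutant fail to separate, and include a common, presumably benign variant if you can.

Report poorly expressed variants separately, because they may be unstable rather than catalytically dead. Since these calls describe invasion, and a partly active variant could score like either vector or WT, confirm the important ones with a kinase assay before labeling them kinase-inactive. Lysine mutants of some kinases keep a little activity, so check yours in that assay against D150A, which lacks the magnesium-binding aspartate, before treating it as zero.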